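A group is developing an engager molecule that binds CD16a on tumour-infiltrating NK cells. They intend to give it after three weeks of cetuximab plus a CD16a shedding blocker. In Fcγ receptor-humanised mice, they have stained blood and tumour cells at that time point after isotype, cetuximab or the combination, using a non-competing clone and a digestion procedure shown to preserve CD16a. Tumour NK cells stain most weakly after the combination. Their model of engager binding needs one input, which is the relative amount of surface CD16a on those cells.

**Question 1. When does CD16a staining in a tumour give a misleading answer, and is this such an occasion?**

It misleads when it is used to decide whether shedding has been blocked. Surface levels reflect synthesis and internalisation as well as cleavage, and tumour NK cells and macrophages can have less CD16a even under an effective combination. Local receptor engagement and cytokines may be responsible, although that is unproven. Blood NK cells are the better test of blockade. This group, however, needs only the amount of receptor on the tumour cells that the engager will bind, namely the infiltrating NK cells. No inference about cleavage is involved, so the direct measurement is the right one.

**Question 2. How should they obtain the number?**

They should gate live CD45⁺CD3⁻NK1.1⁺ singlets in each tumour sample, excluding myeloid cells and leaving CD16 out of the definition. Next they should set the positive boundary with a fluorescence-minus-one control and calculate 100 × CD16a⁺ NK cells / all NK cells. For the amount per cell, they should subtract background from the mean CD16 fluorescence of the whole NK gate, using identical instrument settings throughout. Finally, they should divide each mouse's value by the mean of the isotype group and report the group average with a confidence interval, treating the mouse as the replicate.

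**Question 3. What should they conclude from the weak staining?**

They should conclude that NK cells in these tumours offer less surface CD16a after the combination, and enter that lower value in the model. A receptor missing from the surface is unavailable to the engager whether it was cleaved, internalised or never made. Substituting the blood value would describe cells in the wrong location. The result applies to this tumour model and time point, and the group can use it without making any claim about whether the blocker worked.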